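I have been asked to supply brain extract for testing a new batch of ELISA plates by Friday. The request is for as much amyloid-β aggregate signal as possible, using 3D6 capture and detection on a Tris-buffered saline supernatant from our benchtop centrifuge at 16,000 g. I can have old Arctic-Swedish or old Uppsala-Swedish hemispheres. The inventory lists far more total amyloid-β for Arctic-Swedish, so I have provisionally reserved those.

On reflection, I need to ask what stays suspended at this speed. Dense Arctic-Swedish cores will mostly pellet, while diffuse Uppsala-Swedish plaques probably break into fragments that remain. That makes Uppsala-Swedish my better bet despite its lower total. At 100,000 g I would expect the opposite order. The evidence is slim, so I will extract a little of each and compare volume multiplied by the dilution factor that reaches the target signal. I will skip any further clarification, and I will not take a high reading to mean plentiful small oligomers.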